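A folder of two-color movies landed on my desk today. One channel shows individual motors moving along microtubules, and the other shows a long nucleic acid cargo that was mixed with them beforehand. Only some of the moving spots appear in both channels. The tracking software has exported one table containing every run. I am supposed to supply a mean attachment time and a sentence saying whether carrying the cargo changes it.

Splitting the table matters most. If bare motors dominate, a pooled mean will look unchanged whatever the cargo does. I will classify runs by colocalization, fit both groups above an identical minimum duration, and bootstrap R, the cargo mean divided by the bare mean.

Negligible drag does not guarantee R = 1. A bulky cargo diffuses slowly, so its motor may let go and reattach before the camera notices. For kinesin-1 with 3 kb DNA, I would anticipate durations about 35-50% longer, although that figure is tentative and may not transfer.

Assuming brief gaps and unchanged intrinsic detachment, p = 1 − 1/R gives the probability that cargo converts an escape into hidden rebinding. An R of 1.5 needs a p of just one third. Merged runs stay exponential, so a tidy fit settles nothing.

I will check for equal velocities and request cargo-only and higher-salt chambers. The first should show no sticking, and the second should reduce R. My sentence will say "apparent duration," since a taut tether would reveal such detachments as backward slips.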